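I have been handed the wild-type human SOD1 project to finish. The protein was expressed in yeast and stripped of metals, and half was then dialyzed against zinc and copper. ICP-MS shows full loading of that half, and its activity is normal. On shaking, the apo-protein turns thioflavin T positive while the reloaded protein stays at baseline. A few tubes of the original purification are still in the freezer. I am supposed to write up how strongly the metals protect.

My first thought was that only the metals differ, but ICP-MS and activity cannot prove that. Added copper can irreversibly oxidize free cysteines without disturbing either result, and protein treated this way can refuse to aggregate even where cell-metalated SOD1 does.

So those freezer tubes matter most, since they never went through reloading. I will measure their metals, expecting underfilled copper sites, then shake that protein beside the reloaded sample with a Teflon bead at 37 °C, pH 3, in 1 M guanidine. Lags run about 10 to 35 hours, so I will allow several days.

I also need thiol counts on all three preparations: 0.5 mg/ml protein, 3 mM fresh 5 kDa maleimide-PEG, 1% SDS, pH 7, three hours at 37 °C, then SDS-PAGE. Fewer upward shifts than in the original would mean lost thiols.

If thiols survive and stripping again restores aggregation, I can credit the metals. Otherwise I will compare original with apo and report occupancy. I should not declare oxidation the cause either, because that link is only correlational.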